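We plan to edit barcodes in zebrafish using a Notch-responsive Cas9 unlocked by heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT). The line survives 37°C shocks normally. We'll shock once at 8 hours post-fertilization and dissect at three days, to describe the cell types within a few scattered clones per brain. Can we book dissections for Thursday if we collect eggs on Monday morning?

Heat injury is the usual worry, but your line tolerates the treatment. A single induction also leaves many cells untouched, which misleads whenever unmarked cells are counted as negatives. Activated fibroblasts in injured mouse hearts get miscounted that way, probably because their reporter lights up late. In your system, one shock edits only about a fifth of brain barcodes, so a census of signalling needs an early shock plus sixteen pulses.

You want scattered clones, though, and are drawing no conclusion from unedited cells. A single pulse suits that purpose, giving sparser labelling and smaller deletions, though identical edits can arise independently, so define clones only by rare ones. Keep your booking. On Monday, heat at 37°C for 35 minutes at 8 hours and incubate overnight in 10 µM 4-OHT at 28.5°C. Wash on Tuesday and dissect on Thursday.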